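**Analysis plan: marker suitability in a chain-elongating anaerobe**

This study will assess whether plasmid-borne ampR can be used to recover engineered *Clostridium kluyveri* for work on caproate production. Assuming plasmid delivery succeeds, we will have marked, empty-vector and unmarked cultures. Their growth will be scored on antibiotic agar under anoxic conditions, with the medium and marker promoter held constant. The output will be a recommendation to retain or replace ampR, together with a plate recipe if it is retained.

**Comparisons.** Ampicillin and carbenicillin will be evaluated in parallel, because failure on one drug does not establish failure of the gene. In *Eubacterium limosum*, ampR can leave cells unprotected on ampicillin plates while supporting selection on approximately 15–25 µg/ml carbenicillin. *C. kluyveri* could have a different selective range or none, so its doses will come from our own titration.

**Concentrations.** Both drugs will be tested at 0, 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. A threefold series can entirely miss an interval less than twofold wide. Marked and unmarked cultures will share each plate as 5 µl spots on opposing halves. A run will count only if both grow without antibiotic.

**Primary outcome.** For each drug, L will be the lowest concentration that fully inhibits unmarked cells, and H the highest that supports marked cells. A candidate range exists when H is at least L. If both strains stop growing within the same wide gap, such as 1–5 µg/ml, we will add intermediate doses before scoring that drug as negative. If unmarked cells grow throughout, we will extend the series upward.

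**Confirmation.** A concentration within the range will be tested on marked and empty-vector inocula diluted to equal density. Passing requires colonies exclusively from the marked culture. A new transformation must then yield colonies containing the plasmid by PCR, with none on the no-DNA control.

**Liquid culture.** Broth will be scored independently, since a drug that fails on agar can still be useful in liquid. Any maintenance dose must permit marked growth and suppress unmarked growth in that same broth.

**Decision rule.** The recommendation will cover only the strain, promoter and medium tested. We will retain ampR if either drug passes confirmation, specifying that drug and dose in the recipe. If neither passes, we will evaluate a different resistance gene.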